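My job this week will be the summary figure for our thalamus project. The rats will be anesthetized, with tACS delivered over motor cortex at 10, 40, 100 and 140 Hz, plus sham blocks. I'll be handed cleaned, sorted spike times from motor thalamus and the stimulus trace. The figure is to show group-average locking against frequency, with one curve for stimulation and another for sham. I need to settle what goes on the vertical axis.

The ordinary phase-locking value will do. It understates locking when a cell fires at two opposite phases, because their vectors cancel, and that is common in the thalamus of anesthetized rats when the cerebellum is stimulated at around 80–125 Hz. Our electrodes will be over motor cortex. Preliminary evidence says that two-peaked thalamic responses are rare with that placement, and an occasional such cell would barely move the group average I'm reporting.

I'll convert each spike time to a stimulus phase θ and compute PLV = |mean(exp(iθ))| for every unit and condition. For sham, I'll take phases from a reference sine wave at the matching frequency. Since small spike counts inflate PLV, I'll subsample each unit's conditions to the same count and average over repeated draws.

Next I'll average the units within each rat, and then average across rats, with error bars showing the standard error between animals. The vertical axis will be mean PLV, and I'll read the gap between the stimulation and sham curves as our measure of entrainment.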